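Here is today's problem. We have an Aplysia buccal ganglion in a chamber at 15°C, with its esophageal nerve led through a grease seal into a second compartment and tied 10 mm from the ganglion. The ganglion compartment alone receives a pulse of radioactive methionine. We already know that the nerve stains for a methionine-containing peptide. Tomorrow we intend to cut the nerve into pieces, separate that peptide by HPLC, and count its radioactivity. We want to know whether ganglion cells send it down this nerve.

Notice that we are counting radioactivity, and that the nerve starts with none. Only newly made peptide can contribute to our signal.

When would you distrust an overnight experiment? You would distrust it if you were locating cell bodies by immunostaining a tied nerve. An antibody sees the old peptide already stored on both sides, and buildup may never show. In a living Aplysia at this temperature, you would wait three days and look for the disconnected side to fade, probably because its axons degenerate.

Our counter cannot see those old stores, so nothing has to fade. We need only synthesis and transport, and the ordinary calculation applies: travel time equals distance divided by speed. Even assuming a modest millimeter per hour, ten millimeters takes ten hours. Allow several more for synthesis and packaging, and tomorrow is reasonable.

So we go ahead. First, finish the pulse and replace the solution with medium containing unlabeled methionine. Second, sample the nerve compartment to check that the seal has held. Third, keep the preparation at 15°C until about 24 hours have passed. Fourth, rinse the nerve and cut it into equal lengths, including a piece beyond the tie. Fifth, extract each piece and the ganglion separately, and run the extracts on HPLC against a peptide standard. Finally, count the matching fractions, subtract background, and plot counts against position.

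How do we read the plot? Labeled peptide accumulating on the ganglion side of the tie, with little beyond it, means that ganglion cells made it and exported it along this nerve. If the nerve has no counts, check the ganglion extract to see whether labeling worked. We learn nothing about whether gut neurons also contribute fibers, since we never offered them label. For the question we asked, though, a next-day buildup means just what you would expect.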